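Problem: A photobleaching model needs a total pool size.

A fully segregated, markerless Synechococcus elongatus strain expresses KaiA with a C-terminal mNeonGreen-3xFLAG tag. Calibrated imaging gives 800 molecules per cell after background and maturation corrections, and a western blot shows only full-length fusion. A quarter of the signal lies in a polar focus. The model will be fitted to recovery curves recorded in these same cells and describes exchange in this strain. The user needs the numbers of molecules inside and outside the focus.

The standard practice is to enter the calibrated count directly, which goes wrong when that count stands in for wild-type abundance. In S. elongatus, this tag tends to leave roughly half the usual amount of protein. A wild-type estimate therefore calls for dividing by the tagged-to-wild-type ratio, either measured by mass spectrometry or set, on limited evidence, to 0.5.

Here the count, the recovery curves and the model all concern the tagged strain. Any reduction caused by the tag is already part of the system being described. Full segregation means that there is no untagged KaiA to add, and the blot gives no sign of free fluorophore contributing to the signal.

Use 800 as the total. Assign 0.25 × 800 = 200 molecules to the focus and the remaining 600 to the rest of the cell. Carry the calibration error and cell-to-cell variation through the fit as usual, and report the parameters as those of the fusion strain. Doubling the pool would add molecules that these cells do not contain.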